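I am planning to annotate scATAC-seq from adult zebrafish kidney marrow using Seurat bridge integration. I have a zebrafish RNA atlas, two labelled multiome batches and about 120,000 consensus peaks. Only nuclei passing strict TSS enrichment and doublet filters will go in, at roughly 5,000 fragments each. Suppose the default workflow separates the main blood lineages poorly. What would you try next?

Best answer: Most people would blame damaged nuclei or doublets, but your filters make those unlikely culprits. Notice instead that you have far more places to look than observations per cell. Under those conditions, even identical objects share few detections, and a method that relies on similarity may connect the wrong ones. Your nuclei can each register only a few percent of the peaks, so distinct lineages might appear blurred, and you might replace a perfectly good atlas.

I would try gene activity while keeping the bridge. That may sound backwards, since bridges are meant to spare you the conversion, but it can reduce labelling error in healthy human marrow. Better sampled features probably matter more there than distal enhancers do. Whether the same holds in fish is only a suspicion.

Count fragments over gene bodies plus 2 kb upstream, using the same annotation and normalization for multiome and query. Recompute the bridge's ATAC reduction on that matrix and project your nuclei into it. Then use each multiome batch to label the other from ATAC alone, once with genes and once with peaks. If aggregation helps, the misclassification rate averaged over cell types should fall.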